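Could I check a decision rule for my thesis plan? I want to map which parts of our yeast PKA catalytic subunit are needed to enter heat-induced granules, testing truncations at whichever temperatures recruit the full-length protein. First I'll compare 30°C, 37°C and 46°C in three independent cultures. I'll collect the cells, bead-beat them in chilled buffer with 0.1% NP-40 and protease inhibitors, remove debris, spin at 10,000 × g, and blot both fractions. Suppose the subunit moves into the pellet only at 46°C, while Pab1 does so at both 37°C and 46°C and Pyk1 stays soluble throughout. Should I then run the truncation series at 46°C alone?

The aim concerns entry into granules in living cells, whereas the blot records material that remains sedimentable after chilling, dilution, bead-beating and detergent. Dropping 37°C requires those two properties to coincide for this kinase.

Several concerns are already covered. Three cultures make a chance result unlikely, blotting both fractions would expose major degradation, and soluble Pyk1 argues against unbroken cells or wholesale precipitation. Pelleted Pab1 shows that the 37°C treatment worked and that some assemblies survive extraction.

Pab1 cannot show that the kinase stays attached to them, however. Heat-induced Pab1 assemblies can persist in lysate, while a protein recruited through weak, rapidly exchanging contacts may leave as soon as the cytoplasm is diluted. The kinase could also occupy separate bodies that dissolve or are too small to pellet at 10,000 × g. Nothing in this protocol fixes those associations before lysis. At 46°C, more stable assembly or partial unfolding could make the same protein pellet readily. The proposed pattern would thus appear both if recruitment needs 46°C and if it occurs at both temperatures but survives extraction only after severe heat.

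That ambiguity matters for truncations. A region needed for reversible recruitment at 37°C could look dispensable at 46°C, particularly if its removal destabilizes the protein and promotes aggregation.

The series should therefore not be restricted to 46°C on this evidence alone. A false negative at 37°C is a substantial risk, though far from certain. First image a functional, fluorescently tagged full-length subunit at native expression in live cells held at each of the three temperatures, alongside a granule marker. If foci appear at 37°C, keep both heat treatments and score the truncations by microscopy. If the protein stays diffuse at 37°C and joins granules at 46°C, using 46°C alone is justified.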